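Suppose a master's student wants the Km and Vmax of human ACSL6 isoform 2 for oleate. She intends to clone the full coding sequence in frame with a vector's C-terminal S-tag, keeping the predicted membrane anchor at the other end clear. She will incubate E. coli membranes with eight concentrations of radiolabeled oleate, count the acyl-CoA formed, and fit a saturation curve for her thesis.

**What should she change first?**

She should use an N-terminal hexahistidine tag and put a stop codon directly after the last native residue. At 5 μM oleate in these membranes, the S-tagged enzyme has roughly a tenth of the N-tagged enzyme's activity. That could reflect either the tag itself or its position.

**Could she keep her clone and multiply by ten?**

No. It is not established whether Km, Vmax or both change, so no single factor can correct the curve. Results also differ between labs, so she must measure the effect herself.

**When can she call her constants native?**

She first needs an untagged reference, since the N-terminal tag might matter too. She should express untagged, N-tagged and C-tagged versions separately from one vector, then assay three independent membrane preparations at 5 μM and saturating oleate. Each initial rate, minus the empty-vector rate, is divided by ACSL protein measured with one anti-ACSL antibody. Provided the untagged enzyme clearly exceeds background, she should use a tagged form that matches it, or otherwise report the untagged constants.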